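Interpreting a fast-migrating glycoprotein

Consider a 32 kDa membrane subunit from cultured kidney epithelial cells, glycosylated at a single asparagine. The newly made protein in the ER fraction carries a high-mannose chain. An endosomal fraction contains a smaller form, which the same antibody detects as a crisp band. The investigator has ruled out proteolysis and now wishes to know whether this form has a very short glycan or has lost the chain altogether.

First establish whether the gel can see one sugar, by placing Endo H and PNGase F digests of the ER form in adjoining lanes. The former retains one GlcNAc and the latter retains none. Students often expect these products to coincide, yet the extra 0.2 kDa can noticeably retard a small membrane protein, because mobility involves conformation, charge and SDS binding as well as mass. The effect is sparsely documented and must be verified for each protein and gel.

Both reactions must be complete, and PNGase F needs nonionic detergent after SDS denaturation. Include undigested material, put the endosomal sample next to the PNGase F product, and load sparingly and evenly.

A suitable gel reproducibly shows a clear step down to the Endo H band and a slight further step to the PNGase F band. Only then does an endosomal band at the lowest level support complete deglycosylation. One slightly above it suggests a remnant. Where the digests coincide, the comparison is uninformative.

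The endosomal form should also receive PNGase F. A shift demonstrates residual N-glycan, although a resistant stub or an unresolved change can leave the band apparently unmoved.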